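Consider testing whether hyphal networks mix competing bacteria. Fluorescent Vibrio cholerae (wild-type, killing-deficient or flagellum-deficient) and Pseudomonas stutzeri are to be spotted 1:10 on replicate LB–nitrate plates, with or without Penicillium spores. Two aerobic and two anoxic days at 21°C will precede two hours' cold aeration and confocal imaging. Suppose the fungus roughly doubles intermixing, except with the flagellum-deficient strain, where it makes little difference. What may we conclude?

We can follow the cells from the spot to the image. Hyphae grow during the aerobic days and provide water films along which bacteria can swim. Anoxia then halts the fungus while the bacteria continue growing. Fluorescent proteins made during that phase need oxygen to mature, so could dark cells distort our score? Two hours of aeration should recover useful signal in a thin colony, while the cold limits rearrangement. Any remaining dimness would have to double apparent mixing only with both fungus and flagellated Vibrio, which is unlikely.

Could the fungus instead preserve mixing by altering nutrients or suppressing killing? The killing-deficient strain shows the same increase, so relief from killing isn't needed. A general growth effect should also appear with the flagellum-deficient strain. That mutant may make extra matrix, but this would affect why it fails to disperse without undermining the comparison.

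We may conclude that, under these conditions, the fungus roughly doubles intermixing in a way that requires the Vibrio flagellum and does not require its killing ability. Flagellum-driven dispersal along hyphae is the likeliest explanation, although these endpoint images do not show the swimming itself.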